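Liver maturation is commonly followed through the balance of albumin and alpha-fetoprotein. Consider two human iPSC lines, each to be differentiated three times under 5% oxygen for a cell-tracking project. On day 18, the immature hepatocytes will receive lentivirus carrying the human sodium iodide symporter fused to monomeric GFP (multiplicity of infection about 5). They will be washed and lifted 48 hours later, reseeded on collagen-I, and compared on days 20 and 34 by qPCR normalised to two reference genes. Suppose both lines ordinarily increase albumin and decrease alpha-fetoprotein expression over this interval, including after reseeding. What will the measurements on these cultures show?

Let's walk through what these cells meet that an ordinary culture doesn't. First comes the virus, along with its carrier medium and any transduction enhancer. At a multiplicity of about 5, we expect a few integrations per transduced cell and perhaps a brief stress or interferon response. Could that derail maturation? It would need to kill or lastingly redirect much of the culture. By day 18 the cells are already committed to the hepatic lineage, integrations are scattered across different sites, and the inoculum is washed away with two weeks still to go. A small disturbance on day 20 is plausible, but a reversed trajectory is unlikely.

Next we have the reporter. The symporter brings in sodium with iodide, but ordinary medium contains very little iodide, so the transport burden should be slight. Monomeric GFP limits clustering of the fusion protein. Very high expression could strain membrane protein folding in the brightest cells, but that would have to be widespread and severe to overturn a bulk albumin measurement. Neither component has an evident route to controlling albumin or alpha-fetoprotein transcription.

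Then we lift the cells and put them on collagen-I. That breaks contacts, can briefly depress liver gene expression, and may favour cells that attach well. However, we already know that both lines mature after reseeding, so this step is accounted for. The 5% oxygen is likewise part of their differentiation conditions, and two stable reference genes should handle differences in RNA input.

We should therefore see albumin mRNA rise and alpha-fetoprotein mRNA fall between days 20 and 34 in both lines, much as in untransduced cultures, with the size of the change varying by line and differentiation. Alpha-fetoprotein will probably remain detectable, as is usual for iPSC-derived hepatocytes. We would read this as continued maturation after labelling, although short of an adult phenotype.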